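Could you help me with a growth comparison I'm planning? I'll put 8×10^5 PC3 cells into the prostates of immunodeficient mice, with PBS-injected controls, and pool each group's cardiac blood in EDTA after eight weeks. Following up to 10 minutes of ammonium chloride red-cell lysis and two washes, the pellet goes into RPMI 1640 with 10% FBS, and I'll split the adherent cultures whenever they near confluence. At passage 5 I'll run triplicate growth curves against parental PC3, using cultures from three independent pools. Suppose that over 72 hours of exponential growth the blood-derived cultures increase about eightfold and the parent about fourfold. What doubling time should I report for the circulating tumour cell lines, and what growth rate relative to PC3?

An eightfold increase is three doublings in 72 hours, whereas a fourfold increase is two. Assigning the faster rate to tumour cells depends on what is growing in the flask by passage 5.

Ammonium chloride spares leukocytes, so mouse white cells will greatly outnumber tumour cells in the starting pellet. However, granulocytes die within days, lymphocytes are removed with medium changes where the strain has them at all, and adherent monocytes expand poorly in RPMI and serum without added growth factors. Macrophages also tend to remain behind during trypsinisation. Five rounds of regrowth should therefore leave very few among the immortal PC3 cells. Even a 10% nondividing contaminant at seeding would only reduce a true eightfold increase to 7.3-fold, which would understate the advantage. To create it, mouse cells would have to sustain daily division in three independent cultures, which is implausible. Blood from the PBS-injected mice provides a direct check and should yield no passageable culture.

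The doubling time to report is about 24 hours for the circulating tumour cell lines, against about 36 hours for parental PC3. The corresponding specific growth rates are 0.029 and 0.019 per hour, so the blood-derived lines grow at 1.5 times the parental rate, or 50% faster, at passage 5 under these culture conditions. The twofold difference at 72 hours describes cell yield and should not be given as the rate ratio.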